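A drug modeller might reasonably suppose that the best model of a receptor is one that grips a known compound just as the crystal structure does. Yet insisting on this can throw away the model best at finding other active compounds, possibly because an unusual grip leaves a more suitable pocket. Demand a textbook appearance, and you lose good candidates that look wrong.

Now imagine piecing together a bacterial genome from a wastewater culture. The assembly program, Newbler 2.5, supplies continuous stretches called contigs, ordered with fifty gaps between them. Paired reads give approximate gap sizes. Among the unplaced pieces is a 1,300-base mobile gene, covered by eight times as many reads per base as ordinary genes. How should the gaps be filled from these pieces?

We must decide what counts as a fit, and a standard based on perfect examples will again shut out real but peculiar ones. The equivalent of the crystal pose is two contigs agreeing right to their ends. But the mobile gene's contig is a blend of about eight copies, and such blends often finish with a stretch from just one copy's surroundings. At its other homes, it will look like the wrong piece.

An odd receptor model can be used as it stands, whereas this piece needs cutting, or it will carry DNA to the wrong address. Use the search tool BLASTN to compare the 1,000 bases at each gap edge with every contig. Look for correctly oriented matches leading into the gap, starting above 95% identity in the matching part, and accept them despite a discordant repeat tip. Snip off the tip and trust the unique sequence beside the gap. Then join the pieces, writing their shared stretch only once.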